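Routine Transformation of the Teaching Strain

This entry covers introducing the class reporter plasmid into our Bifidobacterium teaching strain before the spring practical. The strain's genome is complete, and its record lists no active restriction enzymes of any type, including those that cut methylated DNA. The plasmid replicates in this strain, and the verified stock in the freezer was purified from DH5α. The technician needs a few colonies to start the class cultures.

1. Use the existing DH5α stock. Methylation from another host can lower yields when a recipient restricts incoming DNA, which is why dam⁻ dcm⁻ E. coli is normally chosen if no matched donor exists. This strain has no active restriction, so a new preparation would gain little.
2. Electroporate cold, washed cells as usual, including a no-DNA sample to reveal background growth.
3. Recover anaerobically for 2.5 hours at 37°C so that resistance can be expressed.
4. Select for two to three days, since colonies develop slowly, and pick transformants for the class.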